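How can a large effect leave almost no trace? Silenced yeast DNA strongly resists an introduced RNA polymerase during the first hours. After prolonged exposure, transcription seeps through, possibly because the enzyme exploits momentary openings, and the protection looks slight.

Consider also insect larvae raised on different moist feeds. One feed heats up early and cools, while another warms late. Their temperatures agree at harvest, so any harm from overheating gets blamed on nutrition. The mechanisms differ, but each endpoint conceals an earlier contrast.

**Exercise**

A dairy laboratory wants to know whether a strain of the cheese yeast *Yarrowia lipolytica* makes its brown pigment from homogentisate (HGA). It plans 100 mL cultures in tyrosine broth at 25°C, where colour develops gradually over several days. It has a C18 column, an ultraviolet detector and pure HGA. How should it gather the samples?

**Solution**

The target is a temporary stage in a long process, and such stages can end while the visible outcome is still developing. Free HGA matches the early silencing or the burst of heat, and dark broth matches the uninformative endpoint. If HGA oxidizes quickly here, late samples will understate it, and the laboratory may dismiss the right pathway.

The analogies cannot say when to look. That clue comes from the bacterium *Aeromonas media*, mainly from one strain. Its HGA peaks when browning first becomes visible and is very low 12 h earlier or later, despite two days of further darkening. The yeast may differ, so it needs a time course.

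Find the onset in a pilot, by eye or from filtered supernatant at 400 nm. Then sample at first colour and on both sides, no more than 12 h apart, continuing into darkening. Acidify and freeze cleared supernatants, measure at 290 nm, and verify peaks by spiking.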